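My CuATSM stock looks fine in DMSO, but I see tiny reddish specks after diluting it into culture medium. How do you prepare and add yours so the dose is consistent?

Those specks are most likely precipitated CuATSM, which is poorly soluble in water and crashes out where concentrated stock meets medium. I would remake the dosing medium this way:

1. Prepare a 2 to 5 mM stock in anhydrous DMSO, sonicating briefly if needed. Spin it and check for a pellet, since the dark color hides crystals.
2. Store single-use aliquots at -20 °C, protected from light, and thaw fully before opening.
3. Make serial dilutions in DMSO so every dose, including vehicle, gets the same 0.1 to 0.2%. For example, 10 µL of 1 mM stock in 10 mL gives 1 µM.
4. Pipette directly into 37 °C complete medium while swirling. Serum proteins help keep it dissolved, so hold the serum percentage constant.
5. Apply immediately as a medium change, then check a cell-free well under the microscope at dosing and the next day.

If specks persist, lower the dose, especially if you are at or above about 10 µM. For serum-free work, try 0.1% BSA, including in controls. Don't filter out the specks and use the remainder, because you will lose an unknown amount of drug. If the exact dose matters, spin the medium and measure supernatant copper by ICP-MS against a medium blank.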